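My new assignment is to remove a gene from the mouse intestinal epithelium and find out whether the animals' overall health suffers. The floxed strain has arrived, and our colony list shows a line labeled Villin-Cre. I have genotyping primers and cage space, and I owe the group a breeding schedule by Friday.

Most people would use the resident line, but any crypts it misses could keep the mice well and give me a false negative. With Lsd1, the constitutive Robine driver leaves normal patches and apparently healthy animals, while complete deletion by JAX 021504 brings diarrhea and slow growth.

I will look up our exact allele first. Because findings vary between labs, I will then stain Swiss rolls from several pilot knockouts for the target protein. I will schedule the cohort only when the fraction of positive crypts is near zero in every segment. Recurring patches mean changing drivers.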